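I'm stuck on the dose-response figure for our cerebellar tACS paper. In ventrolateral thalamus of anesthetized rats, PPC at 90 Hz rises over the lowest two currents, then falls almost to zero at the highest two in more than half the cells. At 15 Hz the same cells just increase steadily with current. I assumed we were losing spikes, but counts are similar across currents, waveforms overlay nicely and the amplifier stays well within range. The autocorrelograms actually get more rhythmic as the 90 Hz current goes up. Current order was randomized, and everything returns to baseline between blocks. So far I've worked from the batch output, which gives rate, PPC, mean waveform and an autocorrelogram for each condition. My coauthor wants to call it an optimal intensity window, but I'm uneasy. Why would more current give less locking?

My bet is that locking stays strong but splits into two phases per cycle. PPC measures clustering around one phase, so opposite peaks cancel. Hold off on the intensity window and plot phase histograms and phase against time for each current.

In order of likelihood:

1. The other half-cycle starts driving spikes at high current. Look for two histogram peaks and autocorrelogram peaks at multiples of 5.6 ms rather than just 11.1 ms. Recompute PPC on doubled phases, which should rise as ordinary PPC falls. Simply skipping cycles wouldn't lower PPC.

2. The preferred phase shifts during the block. PPC will then be high in windows of a few seconds but low overall, so report it over time.

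3. Strong current induces a separate rhythm, such as spindle-like bursting. Histograms will stay flat even in short windows, and the autocorrelogram spacing will be unrelated to the stimulus. That would be a real loss of locking, and would support your coauthor's reading.

You can check the autocorrelogram spacing in your batch output today, provided the bins are 1 ms or finer. If the first explanation holds, plot ordinary and doubled-phase PPC against current for both frequencies, with example histograms. For a single summary curve, use a shape-independent measure such as a shuffle-corrected entropy index.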